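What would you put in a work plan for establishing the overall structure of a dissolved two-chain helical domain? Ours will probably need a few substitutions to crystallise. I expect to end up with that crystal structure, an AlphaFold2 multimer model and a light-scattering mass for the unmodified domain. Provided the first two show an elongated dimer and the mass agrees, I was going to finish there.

I would add a direct measurement of shape. With the human TEX12 helical core, evidence like yours points to a dimer up to twice the true wild-type length. Your domain need not follow suit, but nothing in your plan would tell you if it did.

First, measure both constructs by size-exclusion chromatography with multi-angle light scattering near 1 and 10 mg/ml. If their chain counts disagree at either loading, don't assign the variant's fold to the unmodified domain.

Even if they agree, collect size-exclusion-coupled small-angle X-ray scattering on the unmodified sequence, injecting more than 5 mg/ml. The distance distribution, P(r), ends at the particle's length. A plot of ln[qI(q)] versus q², for intensity I and scattering vector magnitude q, has a linear region of slope −Rc²/2. This yields the cross-sectional radius Rc, typically 8–9 Å with two helices and 10–14 Å with four.

Retain the elongated model when length, Rc and the entire curve support it. For a much shorter dimer with four-helix thickness, fit hairpin models.

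"How much can I trust the scattering, and what if it doesn't give a clean answer?"

Trust it for overall shape when one species dominates. It won't establish detailed packing, and the Rc ranges are rules of thumb. Mixtures give averaged curves, so if the dimer dissociates, repeat at about 30 mg/ml if it stays soluble. If you still can't get one dominant species, report the masses and describe the crystal as the variant's structure, leaving the solution shape out of your claims.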